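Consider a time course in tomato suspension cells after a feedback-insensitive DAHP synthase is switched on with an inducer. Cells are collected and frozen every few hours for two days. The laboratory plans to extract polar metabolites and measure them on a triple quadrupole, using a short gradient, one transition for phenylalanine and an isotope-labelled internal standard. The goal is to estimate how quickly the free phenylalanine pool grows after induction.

Let the cells contain P moles of phenylalanine and A of its acid-sensitive precursor, arogenate. If preparation converts a fraction f, the extract holds P + fA. Coeluting arogenate adds further signal by forming phenylalanine ions in the instrument, which pass the same transition. Writing that contribution as g per surviving mole gives:

Apparent phenylalanine = P + fA + g(1 − f)A.

Labelled phenylalanine corrects losses but removes neither extra term. If induction raises A, the apparent accumulation rate is inflated.

First minimise f. With water it is about 0.5, so an arogenate pool ten times P gives a sixfold reading. Partition the methanol–chloroform extract with cold 1% 2-amino-2-methyl-1-propanol at pH 10, freeze-dry the upper phase, and resuspend in 80% methanol with 1 mM NaOH.

Next eliminate g by resolving the compounds on zwitterionic HILIC and integrating only at phenylalanine's retention time.

Finally, verify f in these cells by including 10 µM ¹⁵N-arogenate in the extraction solvent. Divide moles of ¹⁵N-phenylalanine at that retention time by moles of label added, allowing for aliquots and recovery. Expect 0.05 or less, although fA can still matter when A is large.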